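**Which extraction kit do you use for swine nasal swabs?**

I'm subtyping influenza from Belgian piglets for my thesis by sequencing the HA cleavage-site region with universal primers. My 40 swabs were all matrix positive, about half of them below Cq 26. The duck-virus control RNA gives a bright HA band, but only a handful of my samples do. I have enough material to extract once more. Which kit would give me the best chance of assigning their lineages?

**Best answer:** This pattern typically arises when the conserved matrix target amplifies but the HA primers, validated mostly on avian viruses, fit swine lineages badly. Even a short product from a strong swab can then fail, and your duck control cannot reveal that.

Save your remaining material. Try amplifying neuraminidase from a few strong failures. If that works, a new kit is unlikely to help, and I wouldn't buy another highly degenerate pair either.

Download recent European swine sequences and align H3 and the three H1 lineages (avian-like, human-like and pandemic) separately. Give each its own pair, bracketing the cleavage site with a 180–230 base product. Allow few degenerate bases and insist on well-matched 3′ ends. Put all eight primers into a single one-step RT-PCR at 0.2 µM each, using 45 cycles with annealing at 55°C. Gel-purify, sequence and compare with references.

Hope for around nine in ten below Cq 30, but few above it. Those are loosely supported planning figures, so check them using known positives from each lineage.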